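## Young castor seeds abort after injection

Injecting Agrobacterium into attached castor seeds 20–30 days after pollination makes nearly all of them abort within 20 days. Injecting early to get ahead of oil accumulation therefore leaves almost nothing to harvest. Early inspection misleads, because about half of the youngest seeds still survive at five days.

Inject at about 40 days instead, and expect to lose half the fruits or slightly more within 20 days. At 50 days, losses fall to between a third and a half, but oil synthesis is slowing, so 40 days is the better bet for changing oil composition.

Why young seeds abort is unknown. Their dividing endosperm may be vulnerable, or the puncture, fluid volume or bacterial dose may overwhelm them.

## Inject and sample

These injection settings are workable, though not shown to be better than others.

1. Tag flowers at pollination. Divide the usable fruits you need by the product of the survival and expression fractions. Assuming 40% survive and 60% of survivors express the construct, inject about 42 per construct to get ten 20 days later. Five-day harvests lose fewer.
2. Grow Agrobacterium to an optical density of 0.2. Pellet it and resuspend in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone.
3. Pass a 0.33 mm needle through the fruit wall into the endosperm. Make a second hole in the seed to release pressure, and infiltrate 300 µL.
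4. Harvest 5, 10 and 20 days after injection. A severalfold rise in a trace fatty acid at five days can vanish by 20, so a single late harvest can make an active gene look inactive. An early change does not establish a lasting one.
5. Confirm expression, and compare fatty acids and abortion rates with empty-vector controls injected and harvested at the same ages.

## How far this holds

These expectations apply to variety IN15 in chambers at 26°C with strain AGL1, and the fading effect applies to the elongase LfKCS under the glycinin promoter. Other constructs may behave differently. With other cultivars, temperatures, strains or species, check seed stage and survival before relying on these ages. Young seeds may still suit assays lasting a few days, provided they express the construct.

If young seeds must survive longer, compare full injection, medium alone and no injection at 30 and 40 days, scoring abortion for 20 days. Correct growing conditions if uninjected fruits abort, and otherwise first try a smaller volume if medium alone causes losses, or a lower density if only bacteria do.

By default, inject at about 40 days, budget for losing 60% of fruits, and harvest 5, 10 and 20 days later.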